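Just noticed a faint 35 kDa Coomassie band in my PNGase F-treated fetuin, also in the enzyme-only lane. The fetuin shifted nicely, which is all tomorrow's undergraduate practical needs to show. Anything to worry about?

No, that's the PNGase F itself, which runs at about 35 kDa and often shows faintly with Coomassie. Its presence in the enzyme-only lane confirms that, and your fetuin shift shows that the digest worked.

Run the practical as planned, and keep the enzyme-only lane so the students can work out where the extra band comes from.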